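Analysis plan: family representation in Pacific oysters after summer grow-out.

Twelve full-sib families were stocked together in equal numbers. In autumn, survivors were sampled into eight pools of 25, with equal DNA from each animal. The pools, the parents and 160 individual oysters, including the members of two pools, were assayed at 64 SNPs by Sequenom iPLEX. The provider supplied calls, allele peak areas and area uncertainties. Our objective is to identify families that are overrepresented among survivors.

Each peak's area uncertainty will be subtracted from its area before any proportion is calculated. For every individual and pool, x = area_A − uncertainty_A and y = area_B − uncertainty_B. Raw areas often credit an absent allele with a small signal, probably from the baseline, which spreads homozygotes toward heterozygotes. Subtraction can remove much of that spread with little effect on heterozygotes.

**Filtering and scale.** Results with x + y below a provisional cutoff of 3 will be missing. Uncalled assays will guide the final cutoff and be retained where signal is adequate. Remaining negative values will become zero. The B proportion will be p = atan2(y, x)/(π/2), in radians.

**Reference clusters.** All called oysters will contribute to per-SNP genotype means and standard deviations. Parental genotype probabilities will be the three normal densities at the observed p, divided by their sum.

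**Pool calibration.** The AA, AB and BB means will map to 0, 0.5 and 1, with linear interpolation between them and clamping beyond them. A heterozygote-only adjustment is inadequate because a BB cluster can centre near 0.75, making a pure BB pool appear to carry A.

**Family representation.** Pool frequencies will be fitted to each family's mean parental frequency by nonnegative least squares. SNP weights will be the squared Welch t-statistic between the clusters bracketing the pool's p, favouring well-separated assays. Coefficients will be rescaled to total one, averaged over pools and compared with the stocking share of one twelfth.

**Checks and limits.** Support for subtraction rests on cluster appearance, and improved contribution estimates are not established. We will therefore plot sqrt(x² + y²) against p both ways, and compare the two reference pools with their members' allele counts, looking especially for lost rare alleles. Given the panel size, small differences between families will not be interpreted.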